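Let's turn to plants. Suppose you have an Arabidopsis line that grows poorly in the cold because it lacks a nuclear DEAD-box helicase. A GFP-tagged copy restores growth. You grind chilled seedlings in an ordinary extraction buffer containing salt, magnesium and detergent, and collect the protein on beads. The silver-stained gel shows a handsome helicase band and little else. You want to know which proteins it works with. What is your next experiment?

Partners may be leaving as the enzyme burns ATP. Hydrolysis needs magnesium, so keep your wild-type bait, swap magnesium for 1 mM EDTA during extraction and washing, and add no ATP. Alongside, run magnesium alone and magnesium with ATP or AMP-PNP, because nucleotide secures some partners and dislodges others. Compare bait-specific bands, since chelation has been tried on few helicases and disrupts metal-dependent complexes. Then identify proteins both with and without nucleotide. Why not borrow Vasa's motif II E-to-Q trap? In another helicase, that mutation can loosen protein contacts while still gripping RNA.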